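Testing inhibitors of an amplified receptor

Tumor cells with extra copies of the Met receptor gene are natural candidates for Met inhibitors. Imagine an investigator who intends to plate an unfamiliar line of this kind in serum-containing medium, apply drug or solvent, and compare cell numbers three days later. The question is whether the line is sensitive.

An amplified receptor can still need its ligand. One Met-amplified line from a recurrent mouse mammary tumor requires hepatocyte growth factor (HGF) for proliferation, which the inhibitor crizotinib then suppresses. Without HGF, such cells stall and can appear insensitive. Since laboratories obtain differing results, check each unfamiliar line. Wash and count the cells, then apply drug and solvent both with and without 250 ng/mL HGF. Express growth as log2(final count/initial count). When the solvent controls grow only with HGF, retain it and measure inhibition in the supplemented medium.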